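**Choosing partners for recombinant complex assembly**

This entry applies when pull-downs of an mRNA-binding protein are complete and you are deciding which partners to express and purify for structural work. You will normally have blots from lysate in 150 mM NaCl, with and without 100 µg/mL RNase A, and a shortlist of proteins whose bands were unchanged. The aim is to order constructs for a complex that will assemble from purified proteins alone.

1. Before ordering, repeat the digestion at 150, 450 and 600 mM NaCl. Compact particles can apparently shelter bridging RNA until salt loosens them, although how often is unknown.
2. Include an enzyme-free tube at every concentration, because loss caused by salt alone reveals nothing about RNA.
3. Divide each digested partner/bait ratio by its matched control ratio to isolate the enzyme's effect.
4. Prioritize partners that stay near one throughout. Those released by RNase only at high salt probably need RNA and may fail to assemble without it.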